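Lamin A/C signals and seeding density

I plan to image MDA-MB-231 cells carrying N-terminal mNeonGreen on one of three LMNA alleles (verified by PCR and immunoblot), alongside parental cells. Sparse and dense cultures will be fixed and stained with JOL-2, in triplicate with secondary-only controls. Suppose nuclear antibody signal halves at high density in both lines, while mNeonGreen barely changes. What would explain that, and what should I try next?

I have two readouts of the same protein: mNeonGreen reports how much tagged lamin is present, while JOL-2 also needs an accessible epitope in the immunoglobulin-like fold. Could the two untagged alleles be falling alone? If all three contribute equally, those two would have to drop by about 75% while the tagged one held steady. That seems unlikely under shared regulation, and the matching parental result argues against a peculiarity of the tagged line.

Could dense cultures simply exhaust the antibody or keep it out? It would take a substantial shortage to halve the signal, which I would not expect in a permeabilised monolayer with ordinary antibody excess, though it is easy to check.

My likeliest explanation is that lamin A/C abundance stays about constant while the JOL-2 epitope becomes less available at high density, through altered conformation, modification or binding partners. Next I would co-stain with an antibody against a distant epitope, such as the N-terminus, and immunoblot sparse and dense lysates. I expect both to stay flat, including the tagged and untagged bands. I would also stain sparse and dense patches on one coverslip, where a persisting difference would exclude bulk antibody depletion.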